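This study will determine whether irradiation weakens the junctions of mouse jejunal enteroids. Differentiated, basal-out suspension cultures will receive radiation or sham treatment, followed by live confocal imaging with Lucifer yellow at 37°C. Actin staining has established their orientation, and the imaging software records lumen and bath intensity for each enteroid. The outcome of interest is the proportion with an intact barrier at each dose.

The scoring rule will depend on a pilot in sham cultures. Comparable human enteroids can accumulate Lucifer yellow, probably by apical BCRP efflux, making brightness an unreliable sign of injury. Because that evidence is narrow and laboratories differ, we will verify the behavior in mouse cultures.

If sham lumens concentrate dye, the primary measure will be retention. We will preload at 100 µM for 30 minutes, or until the pilot plateau, then record approximately 40 enteroids per dose for 90 minutes in calcium-containing medium. Retention will equal R(90)/R(0), where R is luminal over adjacent bath intensity and timing begins after loading.

An intact classification will require loading, retention above a threshold separating sham and EDTA controls, and a marked decline after 30 minutes with EDTA in excess of divalent cations. Nonloading and stem-like enteroids will each be reported separately. Bath washout will test for masked leaks, and parallel Ko143 loading will assess dependence on BCRP.

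If sham lumens remain dark until EDTA is added, we will score exclusion instead.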